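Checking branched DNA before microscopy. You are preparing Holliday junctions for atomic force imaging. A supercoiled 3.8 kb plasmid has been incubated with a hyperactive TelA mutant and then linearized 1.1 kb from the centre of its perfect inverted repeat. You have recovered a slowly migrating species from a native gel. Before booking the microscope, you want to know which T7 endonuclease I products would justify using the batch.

Expected pattern: Look mainly for 2.7 kb and a fainter, equimolar 1.1 kb band, the distances from the repeat centre to the DNA ends. These junctions tend to separate into individual arms, as though all four strands were cut, even with 3 units for 10 minutes at 30 °C. The conventional two-strand products, at 3.8, 2.2 and 5.4 kb, should be secondary. Insisting on them could make you discard good material.

Checks: Incubate the purified species without nuclease, since ordinary telomere resolution also yields arm-length DNA. Digest unreacted linear plasmid to exclude cutting of the repeat itself. If neither control releases arms, conversion of the slow band into arms is consistent with a junction.

If you need two-arm products: Try less nuclease and several early time points. Making the repeat centre asymmetric is unreliable. One altered position changes little, and a site with three can give either pattern.

Limits: This expectation rests on qualitative gels from one laboratory's TelA system. Overdigestion has not been excluded, and other nucleases may behave differently.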